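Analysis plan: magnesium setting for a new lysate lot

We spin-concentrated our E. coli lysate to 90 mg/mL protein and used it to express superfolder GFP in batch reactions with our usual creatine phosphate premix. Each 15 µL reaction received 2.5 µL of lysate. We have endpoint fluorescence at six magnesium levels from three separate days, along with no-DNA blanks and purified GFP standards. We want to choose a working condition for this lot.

Standard nucleoside triphosphate (NTP) levels can depress yield when final lysate protein is well above the usual 10–20 mg/mL, and such reactions often need two to three times as much. Here, 2.5 µL of a 90 mg/mL stock in 15 µL gives 15 mg/mL, which is an ordinary reaction. We will therefore keep the premix unchanged, since extra NTPs could inhibit it. We will subtract the blanks, convert fluorescence to yield using the standards, and plot yield against magnesium for each day. We will adopt the level that performs consistently best.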